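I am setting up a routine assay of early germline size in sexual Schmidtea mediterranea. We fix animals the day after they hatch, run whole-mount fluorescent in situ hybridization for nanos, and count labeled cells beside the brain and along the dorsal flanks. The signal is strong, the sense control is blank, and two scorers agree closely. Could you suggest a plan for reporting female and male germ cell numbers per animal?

Add a piwi-1 probe before you scale up. At this age, roughly 60% of the anteroventral nanos-positive cells lack piwi-1 and are probably somatic, so your female count would be about 2.5 times too high. They really do express nanos, which is why neither controls nor a second scorer will flag them. Dorsolateral male counts are unaffected.

1. Image nanos, piwi-1 and DAPI in separate confocal channels. You need both probes because piwi-1 also labels neoblasts.
2. Confirm that piwi-1 appears in nearly all dorsolateral nanos-positive cells and in neoblasts at your scoring depth. Otherwise, improve detection first.
3. Score the two regions separately, omitting the eyes. Accept a cell only when both signals surround one nucleus in a single section.
4. Report double-positive cells per animal, and list nanos-only cells outside that total.

Do not use klf4l as the confirming marker, since it labels only a little over half of the female germ cells. These proportions rest on limited evidence, so check them against your own tallies.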